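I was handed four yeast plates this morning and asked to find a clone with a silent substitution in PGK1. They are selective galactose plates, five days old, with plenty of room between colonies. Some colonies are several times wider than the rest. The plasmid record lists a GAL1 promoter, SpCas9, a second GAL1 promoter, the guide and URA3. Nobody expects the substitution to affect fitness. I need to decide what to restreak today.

My instinct is to take the big ones, since edited cells should escape further cutting. But that record lists GAL1 twice. Those copies can recombine, giving fast growers that are often unedited, presumably because they keep URA3 and lose the ability to cut. Cells doing the editing pay for it in growth, even when the change is silent. So I'll restreak small, isolated colonies and verify them by PCR and sequencing. Had the record shown a single GAL1 promoter, I would have had no grounds for choosing by size.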